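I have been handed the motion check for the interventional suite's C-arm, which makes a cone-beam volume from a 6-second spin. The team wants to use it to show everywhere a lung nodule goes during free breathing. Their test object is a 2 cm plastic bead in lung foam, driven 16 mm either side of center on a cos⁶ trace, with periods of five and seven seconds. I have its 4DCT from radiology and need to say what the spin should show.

I'll begin with geometry. For d = 2 cm and amplitude A = 1.6 cm, the bead's volume is V = πd³/6 = 4.2 cc, and its path fills V + πd²A/2 = 14.2 cc. Radiology's maximum intensity projection (MIP) ought to come close to that.

Can I promise nearly the same from a spin? No, because covering a breath in time doesn't mean seeing every position from enough angles. The bead waits at exhale and hurries through the rest, leaving only weak streaks there.

What matters most is which side of a sharp transition I am on. With this bead and trace, amplitudes through 10 mm should give the MIP volume. At 15 mm and beyond, the outline sticks near 1.2V. So my prediction is 5 cc, a little over a third of the path. Those boundaries come from a single scanner model and target size, so I'll step through 8 to 16 mm on the C-arm and measure each setting instead of interpolating.

I must keep their waveform, since a sine or hysteresis trace would retain much more and flatter the system. I don't expect another period or reconstruction algorithm to rescue it. I'll also note whether metal artifact reduction is on, as it can trigger collapse even at 10 mm.

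After checking the C-arm's HU calibration, I'll segment at −600 HU and remove streaks by hand in one fixed lung window. The seven-second cycle outlasts the spin, so it needs repeats, which could differ by a few cc.

Then I'll align to the 4DCT on the stationary housing. Dice near 0.8 would support a full envelope, whereas 0.3–0.5 would point to collapse, however solid the bead looks. Finally, I'll get a 60-second scan, on another unit if necessary. I won't report a collapsed outline as the bead's range, or extend any of this to patients or soft tissue.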